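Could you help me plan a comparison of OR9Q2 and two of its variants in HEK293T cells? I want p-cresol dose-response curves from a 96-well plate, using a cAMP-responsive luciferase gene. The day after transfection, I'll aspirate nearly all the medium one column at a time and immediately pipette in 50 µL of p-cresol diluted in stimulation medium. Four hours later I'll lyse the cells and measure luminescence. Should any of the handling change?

Your handling is fine. Taking medium away is a problem in live vapor assays, where the cells stay under a thin layer while they respond and give a much smaller peak. You refill each well straight away with 50 µL of odorant solution, so your cells spend the entire stimulation under a full volume.

Prepare the p-cresol dilutions before you start, keeping the solvent concentration equal across the series. Include solvent-only wells for each receptor, and empty-vector cells to reveal any effect of p-cresol that does not depend on the receptor. Put all three receptors on the same plate, with replicate wells at each dose.

Aspirate gently from the edge of the well, because HEK293T cells detach easily, and refill each column before moving on. Leaving old medium behind would only dilute your doses.

After four hours, lyse and read as intended. Express each signal relative to that receptor's solvent wells, fit the three curves, and compare their midpoints and plateaus. Go ahead with the aspiration and refill as written.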